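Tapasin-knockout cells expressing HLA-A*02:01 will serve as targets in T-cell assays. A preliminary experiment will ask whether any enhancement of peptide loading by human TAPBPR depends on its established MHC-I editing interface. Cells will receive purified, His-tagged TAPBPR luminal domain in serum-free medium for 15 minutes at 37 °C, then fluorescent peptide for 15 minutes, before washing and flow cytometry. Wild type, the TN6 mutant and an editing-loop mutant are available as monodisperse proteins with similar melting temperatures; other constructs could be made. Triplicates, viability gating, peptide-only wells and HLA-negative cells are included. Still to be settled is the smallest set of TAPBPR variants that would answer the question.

The question requires a comparison between active TAPBPR and an otherwise similar protein that cannot engage MHC-I through the established interface. TN6 carries substitutions on that binding surface which disrupt association and editing. The loop mutant tests something narrower, since it can retain MHC-I binding while exchanging peptide less efficiently. An intermediate signal from it would leave dependence on the interface unresolved.

A loss of activity with TN6 would mislead if the protein were simply damaged or unfolded during incubation. However, the preparations are monodisperse with similar melting temperatures, and half an hour at 37 °C gives little opportunity for selective deterioration. TN6 also shares the tag and scaffold of wild type, so it already controls for adding a His-tagged protein. An unrelated protein or a second interface mutant would contribute little at this preliminary stage.

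The cell surface could also change during the assay. Without tapasin, many HLA-A*02:01 molecules carry weakly bound peptides and may exchange them spontaneously, decay or be internalised, while new molecules continue to arrive. Over such a short exposure, this background turnover should be modest and is represented in the peptide-only wells, as is any contribution from endogenous TAPBPR. Serum-free medium limits peptide degradation. If wild type preserves receptive molecules as well as catalysing exchange, that effect still requires MHC-I engagement and falls within the question being asked.

Finally, fluorescence might reflect peptide sticking to cells or entering by endocytosis. The HLA-negative cells reveal that contribution, and viability gating removes dead cells that take up peptide indiscriminately. Neither possibility calls for another variant.

The experiment will therefore use wild type and TN6 alone, at equal concentrations, with the controls already planned. Enhancement by wild type that falls to about the peptide-only level with TN6 will support dependence on the established interface, while comparable enhancement by both will argue against it. Confidence that this pair is sufficient is high, and no new constructs are needed.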